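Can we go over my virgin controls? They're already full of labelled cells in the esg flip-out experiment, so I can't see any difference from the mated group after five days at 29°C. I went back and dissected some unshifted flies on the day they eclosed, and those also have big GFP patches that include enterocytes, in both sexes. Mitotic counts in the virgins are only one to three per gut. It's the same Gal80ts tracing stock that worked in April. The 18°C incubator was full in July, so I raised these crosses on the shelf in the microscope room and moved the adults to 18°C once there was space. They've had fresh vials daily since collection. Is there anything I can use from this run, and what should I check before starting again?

Most likely the system switched on during development because the microscope room was too warm for Gal80ts to repress fully. Flip-out is permanent and inherited, so leaky FLP in larval or pupal progenitors gives labelled enterocytes at eclosion, just as you saw. Moving adults to 18°C can't undo that, and the low mitotic counts argue against damage driving turnover.

The GFP can't be used to measure adult turnover in this run. You can still compare mitotic counts and gut size between virgin and mated flies raised alike, so stain the remaining guts for PH3.

Set new crosses at 18°C from egg laying onwards, allowing about three weeks, with a temperature logger beside the vials. Keep collections brief and away from warm lamps. Before shifting, dissect about ten flies, which should have little or no GFP. Then shift at three to five days old, keeping unshifted siblings until the endpoint.

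If flies raised strictly at 18°C still have patches, suspect loss of Gal80ts or an already flipped cassette, and go back to a backup or request a fresh copy. Check a few guts from the tracing stock now, especially if it also sat on that shelf, as that could save you three weeks.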